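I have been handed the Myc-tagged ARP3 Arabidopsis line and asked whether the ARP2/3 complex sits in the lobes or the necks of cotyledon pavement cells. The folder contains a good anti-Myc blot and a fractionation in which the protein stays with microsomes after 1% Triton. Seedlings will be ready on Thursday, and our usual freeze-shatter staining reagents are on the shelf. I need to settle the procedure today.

First I must crosslink with the amine-to-thiol reagent MBS: 400 µM, freshly diluted, for 20 minutes without aldehydes. Then comes an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Both baths get PIPES-EGTA-magnesium buffer and 0.05% Triton. That fractionation cannot reassure me, because ARP2/3 can still leave cells fixed with aldehydes alone. Once anchored, it tolerates permeabilization in 0.1% Triton, whereas merely switching to saponin would be an untested gamble. Support for MBS is only qualitative, so I will also omit it from one batch and compare actin-positive cells.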